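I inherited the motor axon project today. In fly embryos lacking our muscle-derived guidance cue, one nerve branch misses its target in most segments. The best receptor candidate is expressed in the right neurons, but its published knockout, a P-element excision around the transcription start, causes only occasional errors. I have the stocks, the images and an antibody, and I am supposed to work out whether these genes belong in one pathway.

My first impulse is to cross in the paralog, but that assumes the excision makes no receptor. If the coding exons survive, a trickle of transcription could supply enough to steer most axons. Even a worse double would tell me little, since weakening either the same pathway or a parallel one can enhance a partial allele.

So I will check the breakpoints, find out which isoforms our antibody sees, and blot mutant and wild-type embryos at the age when the branch forms. Measuring RNA would not settle whether protein remains. Unless those checks remove my doubt, I will delete the coding region and verify that the protein is gone. That line will also help me recognize nonspecific bands.

Then I can score deletion, excision, cue null and wild type in one batch, recording how often and how badly axons stray. I want a second axon marker and a rescue too. If the deletion equals the cue null, I have support for one pathway, though no proof of binding. If it is still milder, the paralog gets its turn, crossed to the deletion.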